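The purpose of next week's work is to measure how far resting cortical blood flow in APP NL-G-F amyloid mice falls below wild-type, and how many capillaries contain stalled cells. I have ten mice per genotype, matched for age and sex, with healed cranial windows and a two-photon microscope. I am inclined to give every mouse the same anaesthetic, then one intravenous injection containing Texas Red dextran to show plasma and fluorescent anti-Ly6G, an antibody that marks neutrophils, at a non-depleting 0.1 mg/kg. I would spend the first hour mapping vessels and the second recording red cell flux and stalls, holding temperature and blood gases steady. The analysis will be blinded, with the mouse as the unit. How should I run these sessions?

Anaesthesia alters cortical flow, so could it create the difference? Both genotypes get the same agent, with temperature and blood gases held steady, which makes this a reasonable comparison under anaesthesia. Healed windows limit surgical inflammation, and a tracer dose of dextran should barely change viscosity. Neither troubles me much.

Is the antibody equally passive? A 30-gram mouse receives 3 micrograms, which at 150 kilodaltons is 20 picomoles, or about ten trillion molecules. With a few million circulating neutrophils, that is millions of antibodies per cell, enough to coat them heavily even allowing for uptake in marrow. Non-depleting means that the cells remain in the blood, but says nothing about whether they still stick. Anti-Ly6G can interfere with neutrophil adhesion, and at higher doses it releases capillary stalls and raises flow in amyloid mice within minutes. Results differ between labs on whether a low labelling dose does the same, but I cannot assume this dose does nothing.

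What would happen during the hour of mapping? Stalls continually form and clear. If coated neutrophils lodge less often or leave sooner, the number of blocked capillaries would fall before recording began, and flow would recover with it. Would treating both genotypes cancel that? No, because if amyloid mice have more neutrophil stalls, they have more to lose. The gap would shrink, and blinding could not reveal that the baseline had moved.

Do I need the antibody for the main measurements? Cells appear as dark shadows against labelled plasma, so dextran alone gives both red cell flux and stalls. The antibody only identifies which cells are responsible.

I would inject dextran alone, map the vessels, and record all resting flux and stall data first. Only then would I give anti-Ly6G and image promptly to identify stalled neutrophils, treating that count as a possible underestimate. I am unsure how large the effect is at 0.1 mg/kg, but the risk of shrinking the very deficit being measured easily justifies a second injection.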